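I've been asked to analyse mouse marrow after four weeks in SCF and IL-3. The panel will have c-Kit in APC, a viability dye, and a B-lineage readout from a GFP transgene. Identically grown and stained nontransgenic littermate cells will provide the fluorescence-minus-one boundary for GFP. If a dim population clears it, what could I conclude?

My control leaves out the source of the signal altogether. That can mislead when a reagent produces signal just by being there, without recognising anything. In cultures this old, mast cells take up lineage antibodies nonspecifically, so an antibody-free boundary turns them into dim false positives.

But that requires an antibody supplying the colour being scored, and my cells make their own GFP. Any stray c-Kit antibody will be present in both samples, as will mast cell autofluorescence. There is no green reagent for the cells to pick up.

I could therefore conclude that the population expresses the reporter. I'll gate on the littermate cells as planned and report the GFP-positive percentage of live cells.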